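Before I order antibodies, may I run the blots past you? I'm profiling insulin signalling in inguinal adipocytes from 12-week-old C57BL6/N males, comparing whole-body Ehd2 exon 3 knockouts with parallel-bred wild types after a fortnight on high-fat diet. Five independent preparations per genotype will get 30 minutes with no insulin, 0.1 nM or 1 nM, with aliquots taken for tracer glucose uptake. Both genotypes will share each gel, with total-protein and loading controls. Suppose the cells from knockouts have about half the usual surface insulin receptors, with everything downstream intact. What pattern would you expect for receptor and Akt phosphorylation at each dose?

I'll follow the signal from the insulin in the tube. Some is bound and degraded by cells, and wild types could remove more, narrowing the difference at 0.1 nM. To erase a twofold receptor difference, though, their free insulin would have to fall to about half that of the knockouts, which seems unlikely in a dilute suspension with albumin.

Next comes binding. With unchanged affinity, the same fraction of surface receptors is occupied in both genotypes, so the knockouts have half as many active receptors at either dose. Some internalise over 30 minutes, but they remain in a whole-cell lysate, provided I solubilise the membranes with phosphatase inhibitors present before discarding the fat.

From there the signal is amplified through IRS and PI3K. Could spare receptors hide the deficit? Only where the response is approaching its ceiling. Halving receptors should shift the downstream curve roughly twofold to the right. I wouldn't expect Akt to be saturated at 0.1 nM, and it may still be climbing at 1 nM, although glucose uptake needs only partial Akt activation and plateaus sooner.

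Finally, the band becomes a ratio. If total receptor is also halved, dividing phospho-receptor by total receptor cancels the difference. If the missing surface receptors are simply held inside, that ratio falls. I'd therefore show both bands separately against your loading measure.

Without insulin, I expect low phosphorylation and little visible difference. Receptor phosphorylation should rise with dose but be about half of wild type at both 0.1 and 1 nM, with faint bands at the lower dose. Phospho-Akt should be clearly reduced at 0.1 nM, roughly 50–70% of wild type, and closer to normal at 1 nM, though not necessarily equal. I'd order antibodies to receptor pTyr1150/1151, total receptor beta, Akt pSer473 and pThr308, and total Akt.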